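Wash intact cells to measure surface phenol-soluble modulins

In overnight broth cultures of Staphylococcus aureus Newman, lysostaphin digestion followed by 2% CHAPS leaves less phenol-soluble modulin (PSM) in the cleared extract than washing intact cells with 2% CHAPS or 6 M guanidine hydrochloride. This happens even though lysis releases more proteins. Reporting that lysate as "total PSM" therefore undercounts the peptide, and subtracting a wash from it cannot give the intracellular amount.

PSMs may adsorb to released proteins or lipids, or proteases may degrade them during digestion. Neither explanation is established, but washing intact cells recovers more either way.

Pellet 5 ml of culture at 2,300g for 20 minutes. Resuspend the cells in 300 µl of 6 M guanidine hydrochloride, vortex for 10 minutes, and centrifuge at 20,400g for 5 minutes. These volumes and times are workable, though not shown to be optimal. Washing with 2% CHAPS also works, but water and 5 M sodium chloride do not.

Prepare the supernatant for reversed-phase HPLC and quantify it against PSM standards. Report the result as extractable surface PSM, since the wash may not remove everything.

To look for breakage, run equal cell equivalents of wash and lysate on SDS-PAGE. Guanidine spoils these gels, so remove it first, for example by precipitating the proteins with 10% trichloroacetic acid. Fewer bands in the wash argue against gross lysis, although small peptides could still leak.

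The loss applies to PSMα3 and the combined PSMα1 and δ-toxin peak. No exception is known, but the loss is not established for other PSMs, strains, growth phases, biofilms, lysis methods or lysate solvents.

If you need a lysate or work in another system, incubate replicate pellets with lysostaphin or buffer alone. Bring both to 2% CHAPS in equal volumes, clear, and compare PSM per cell equivalent. A consistently lower lysate yield shows loss, though not why, so use the wash. Otherwise, released intracellular PSM could be masking loss. Add a known PSM spike before digestion, roughly matching the native amount, and subtract an unspiked lysate. Use the lysate only if nearly all the spike is recovered.

Lysing and clearing remains right for releasing cytosolic proteins to view on a qualitative gel, including your breakage control. When your target is surface PSM, skip the lysostaphin and wash intact cells.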